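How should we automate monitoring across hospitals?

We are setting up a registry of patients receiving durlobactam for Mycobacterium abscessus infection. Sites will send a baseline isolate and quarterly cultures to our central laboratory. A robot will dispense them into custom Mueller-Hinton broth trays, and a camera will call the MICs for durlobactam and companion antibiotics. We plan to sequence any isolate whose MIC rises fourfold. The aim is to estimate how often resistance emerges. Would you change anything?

Add durlobactam agar dilution for every baseline and follow-up pair, and let that result trigger sequencing. Do not reserve it for isolates the camera flags. PonA1 loss can produce a greater than sixteenfold jump on agar but only one dilution step, or none, in broth, so your registry could miss even highly resistant isolates.

Use 48-well 7H10 plates holding a doubling series from around 1 to at least 128 mg/L and drug-free controls. Each well receives 15 µL of culture at OD600 0.05, with the pair and a susceptible reference tested together. Score the lowest concentration blocking visible growth on day five, having validated your endpoint and temperature (37 °C is reasonable). When follow-up divided by baseline reaches four in two independent runs, record reduced susceptibility, confirm relatedness and examine ponA1, although other mechanisms exist.

The discrepancy is known from laboratory strains in 7H9, and Mueller-Hinton is untested, so compare your trays against agar before trusting them for durlobactam. Keep the robot for the other antibiotics.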